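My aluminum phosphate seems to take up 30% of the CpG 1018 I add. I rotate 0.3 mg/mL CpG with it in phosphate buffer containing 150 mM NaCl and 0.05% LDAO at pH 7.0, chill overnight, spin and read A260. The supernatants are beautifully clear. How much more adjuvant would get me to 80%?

Suspect the detergent first, because negatively charged aluminum phosphate should bind little CpG. Your LDAO level can remove free CpG, probably as an invisible precipitate, even in pH 7 saline and in aluminum-free controls. Findings vary among labs, so test it yourself.

Process aluminum-free CpG with zero, carryover and 0.05% LDAO. Divide each blanked supernatant A260 by the detergent-free reading. If recovery is incomplete, lower LDAO and repeat. Only once it is complete within replicate error should you add adjuvant and calculate binding as 1 − (sample/control).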